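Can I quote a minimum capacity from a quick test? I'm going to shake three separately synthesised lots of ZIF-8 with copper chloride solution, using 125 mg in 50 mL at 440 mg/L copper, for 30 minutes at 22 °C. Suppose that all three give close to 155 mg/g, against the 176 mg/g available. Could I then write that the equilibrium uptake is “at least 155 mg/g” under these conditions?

Best answer: The words “at least” carry an assumption that the process runs in one direction, and you are applying it to a solid that the solution may alter. Where one process loads a material and a slower one remodels it, the load can crest and then decline. Repeating the test reproduces the crest just as faithfully as it would a true endpoint.

Your three lots would establish that the synthesis gives consistent half-hour behaviour. But if the ZIF-8 is still transforming when you filter, your claimed floor could lie above the real equilibrium value, and readers would rank your material too highly against sorbents tested for a day.

ZIF-8 can indeed capture copper and then release part of it, and having spare sorbent doesn't rule that out. Loose binding and loss of the framework are probably responsible. A fall of 20–25% is plausible in conditions like yours, which would leave about 120 mg/g. Experience elsewhere is mixed, so measure it instead of applying a correction.

With only the planned test, write “155 mg/g after 30 minutes”, and give the dose and starting concentration. To claim equilibrium, add quickly filtered samples at 10, 20, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours. See whether dissolved copper turns upward by more than your lots differ. Quote the level at which several late points agree, and describe any earlier maximum as transient uptake.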